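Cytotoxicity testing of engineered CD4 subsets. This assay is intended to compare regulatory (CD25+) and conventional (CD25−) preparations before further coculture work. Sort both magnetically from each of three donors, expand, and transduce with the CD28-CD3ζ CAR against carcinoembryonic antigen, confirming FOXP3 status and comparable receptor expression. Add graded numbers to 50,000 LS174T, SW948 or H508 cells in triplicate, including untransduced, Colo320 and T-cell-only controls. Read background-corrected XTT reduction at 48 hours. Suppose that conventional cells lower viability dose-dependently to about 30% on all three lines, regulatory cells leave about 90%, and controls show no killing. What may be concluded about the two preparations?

Let's start with what makes the colour. XTT is reduced by tumour cells and T cells alike, so we subtract the T-cell-only wells. CAR-stimulated cells may be more active than those unstimulated controls, leaving some T-cell signal counted as tumour. For the conventional cells, that would mean we are understating their effect. Could it hide equal killing by the regulatory cells? They would need to supply extra signal worth about 60% of the whole tumour culture, beyond whatever the conventional cells add. That is implausible for small cells that generally proliferate less on stimulation, though it could blur a modest loss.

Next we ask whether the difference reflects something other than the subsets. Receptor expression is comparable, FOXP3 status is confirmed, and the untransduced and antigen-negative Colo320 controls argue against crowding or nonspecific attack. Magnetic sorting is imperfect, but contaminating conventional cells would narrow the gap, so they cannot explain it.

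We should also remember that XTT combines death with reduced growth or metabolism. A dose-dependent fall to 30% on three lines fits killing well, although we cannot equate it with exactly 70% lysis.

So we may conclude that the conventional CAR preparation has strong, antigen-dependent cytotoxic activity against these lines, while the regulatory preparation has little or none over 48 hours at the ratios tested. That is a sound basis for the coculture work, where we can test the separate question of whether the regulatory cells suppress.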